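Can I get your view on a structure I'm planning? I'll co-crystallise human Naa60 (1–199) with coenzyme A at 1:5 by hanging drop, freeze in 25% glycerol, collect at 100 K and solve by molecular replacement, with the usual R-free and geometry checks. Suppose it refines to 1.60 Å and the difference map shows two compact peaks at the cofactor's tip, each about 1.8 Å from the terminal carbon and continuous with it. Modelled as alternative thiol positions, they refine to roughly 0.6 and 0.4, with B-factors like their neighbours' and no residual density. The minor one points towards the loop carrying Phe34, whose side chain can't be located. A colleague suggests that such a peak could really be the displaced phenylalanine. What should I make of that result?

Let me think about what Phe34 would have to do to produce that peak. A sulfur at 0.4 occupancy contributes roughly six electrons, so height alone wouldn't distinguish it from a carbon. The geometry does, though. A distance of 1.8 Å with continuous density is just right for a carbon–sulfur bond, whereas a non-bonded ring carbon should sit roughly 3.5 Å or more from the cofactor's terminal carbon.

A phenyl group would also bring five more ring atoms and a connection to the backbone. At 1.60 Å, if one atom were ordered enough to give a compact peak, its rigidly attached neighbours should show too, and you'd have a flat patch of unexplained density. You have none, and the two sulfurs refine with sensible B-factors. The missing side chain is readily explained by disorder, which spreads its density too thinly to see.

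I'd keep the model as it is: the CoA thiol has two conformations, at about 60% and 40%, and the Phe34 side chain is disordered.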